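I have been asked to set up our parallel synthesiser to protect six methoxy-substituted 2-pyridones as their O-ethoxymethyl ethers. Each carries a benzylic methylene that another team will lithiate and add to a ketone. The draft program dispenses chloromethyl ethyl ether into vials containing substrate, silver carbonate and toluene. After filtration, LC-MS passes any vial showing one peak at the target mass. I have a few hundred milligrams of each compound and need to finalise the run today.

What would a pass actually tell me? Attachment at nitrogen and at oxygen gives the same mass. The draft relies on silver directing alkylation to oxygen, but that rule comes from ordinary alkyl halides. With a chloromethyl ether and rings like these, silver can give nothing but the N-isomer, so my cleanest vials could be entirely wrong. Less polar solvents, including dichloromethane, can favour nitrogen too. I need to change both base and solvent.

1. I will dissolve a small portion of each pyridone in dry DMF at about 0.3 M, leaving out silver.
2. I will dispense 2 equivalents of DIPEA followed by 3 equivalents of chloromethyl ethyl ether. It is a volatile carcinogen, so the deck must be enclosed and vented.
3. The vials will stir at room temperature for about 3 hours.
4. I will add water, extract with ethyl acetate and measure each crude ratio by NMR. Something like 4:1 in favour of oxygen is a reasonable hope. Wherever selectivity is poor, I will vary solvent polarity first.
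5. I will separate the isomers on silica, beginning with 9:1 hexanes/ethyl acetate.
6. I will assign them by carbon shift, since either can give a proton singlet near 5.7 ppm. That methylene's carbon should lie near 91 ppm on oxygen and at 71–78 ppm on nitrogen. HMBC correlations to both carbons flanking nitrogen will confirm an N-isomer.

The other team needs to know that an N-protected pyridone can turn the usual wine-purple and give no adduct. I will ask them to test each verified O-ether with 1.2 equivalents of LDA in THF at −78 °C for 90 minutes, then ketone for 5 hours, judging by product formed.

The evidence for this reversal is thin and its cause unproven. Other rings may differ in both selectivity and reactivity, so each compound gets these checks before I commit the remainder.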